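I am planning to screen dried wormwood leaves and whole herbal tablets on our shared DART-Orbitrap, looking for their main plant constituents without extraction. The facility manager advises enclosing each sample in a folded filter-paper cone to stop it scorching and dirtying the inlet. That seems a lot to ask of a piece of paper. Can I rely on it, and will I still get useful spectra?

Yes. For both leaves and tablets, the cone prevents visible instrument contamination and visible heat damage, and their ions remain detectable. Most ions lose signal-to-noise, by up to roughly two-thirds. Accept that cost, because bare leaf sheds into the interface, and a bare tablet can crack and leave carryover rivalling its own signal.

Fold a 7 cm circle of 80 g/m² filter paper into quarters, tuck the sample into the point and clamp it closed. Centre the point on the gas axis in a 3 cm source-to-inlet gap, using positive mode and 3 L/min helium. Give 10 mg of leaf 30 s at 350 °C with a 50 V grid. Give a whole tablet 30 s at 300 °C with a 350 V grid. Stay within 400 °C and one minute.

Bracket each sample with empty cones, and inspect the sample and inlet afterwards. Should carryover, residue or scorching appear, clean up and try less heat or material first. Use cones throughout, and take any missing target to a more sensitive method.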